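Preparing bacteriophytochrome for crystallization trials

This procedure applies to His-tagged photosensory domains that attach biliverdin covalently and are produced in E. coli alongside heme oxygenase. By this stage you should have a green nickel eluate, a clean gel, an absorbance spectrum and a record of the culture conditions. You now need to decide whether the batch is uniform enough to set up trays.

1. Look up the inducer concentration first. Strong expression can leave most chains empty, probably by outstripping biliverdin synthesis. Neither green color nor a published stoichiometry establishes loading.
2. Purify a parallel culture given tenfold less inducer, because slower expression may raise occupancy severalfold. This guidance rests on limited experience with smURFP, so titrate each construct.
3. Analyze both by denaturing intact-protein LC-MS. Include the full elution of empty (apo) and loaded (holo) chains, since their retention may differ. Holo is about 583 Da heavier.
4. Calculate occupancy as holo/(apo + holo) from deconvoluted intensities. This assumes comparable ionization and misses noncovalently bound pigment.
5. Favor the better-loaded batch, even at some cost in yield, because added pigment may not saturate poorly loaded material.
6. To fill remaining sites, try 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum, shaken for 24 hours at 37 °C.
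7. Repeat the nickel purification to remove serum and free pigment, then confirm that the apo signal has fallen.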